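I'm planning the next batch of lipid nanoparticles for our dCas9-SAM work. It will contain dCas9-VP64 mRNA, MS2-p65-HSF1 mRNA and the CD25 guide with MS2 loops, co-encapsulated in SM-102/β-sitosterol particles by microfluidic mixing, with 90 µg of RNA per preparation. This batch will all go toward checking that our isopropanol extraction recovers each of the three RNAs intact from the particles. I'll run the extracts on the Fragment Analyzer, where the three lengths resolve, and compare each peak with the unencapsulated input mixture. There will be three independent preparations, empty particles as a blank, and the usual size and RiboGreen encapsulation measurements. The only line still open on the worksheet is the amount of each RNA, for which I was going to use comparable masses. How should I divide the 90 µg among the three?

The Fragment Analyzer detects RNA through an intercalating dye, so peak area roughly follows mass. Since this batch exists to compare three peaks before and after encapsulation and extraction, the useful split is one that gives each RNA a strong signal at the same dilution. Comparable masses should do that.

Equal masses do mean a large molar excess of guide, because it is only about 160 nucleotides long while the dCas9-VP64 message runs to several thousand. That could matter if you were tuning CD25 activation, but none of these particles is going onto cells. Matching molar amounts would actually make this measurement harder, leaving the guide with just a few percent of the mass and a small peak from which to judge recovery.

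Isopropanol may bring down the short guide less efficiently than the messages, and the longest message is the most exposed to breakage. Those are the failures you are trying to detect, though, so there is no reason to compensate by loading extra. Either should show against the input mixture, as a reduced peak or a smear below the expected length. Differences in dye binding among the RNAs should largely cancel, because each is compared with itself.

The other ways to misread the traces are already covered. The three lengths resolve, the empty particles will reveal any signal from carried-over lipid, and RiboGreen will tell you whether poor overall encapsulation could explain a low yield. Three independent preparations will show whether a loss repeats. Material should not be limiting either, as a third of 90 µg is far more than the instrument needs, even after substantial handling losses.

I am confident that your original plan suits this batch. Put down 30 µg of dCas9-VP64 mRNA, 30 µg of MS2-p65-HSF1 mRNA and 30 µg of CD25 guide for each preparation, and go ahead.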